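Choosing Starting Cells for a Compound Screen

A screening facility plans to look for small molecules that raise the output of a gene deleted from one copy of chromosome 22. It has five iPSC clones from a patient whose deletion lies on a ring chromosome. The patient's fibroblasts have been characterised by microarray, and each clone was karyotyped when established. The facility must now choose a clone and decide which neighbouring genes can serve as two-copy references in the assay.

Such records arise at different points in a culture's history. The microarray describes cells before reprogramming, and the karyotype describes the shapes of chromosomes in a few dividing cells. Meanwhile, exchanges between sister chromatids can create dicentric or interlocked rings that break or are lost. Stable fibroblasts and a ring in every spread are thus compatible with extensive new deletions. Each clone must be measured at the passage used.

1. Work at low passage, and take DNA from the same harvest as the assay RNA. Repeat this after expansion for screening.
2. Hybridise the DNA to a copy-number array containing SNP probes, and note all departures from the fibroblast profile.
3. Obtain each segment's mean copy number from its log2 ratio L as C = 2 × 2^L. Use regions of known copy number to gauge scatter and compression. For a simple loss, the affected fraction is about 2 − C, so 1.7 copies implies roughly 30% of cells.
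4. Accept a target as one-copy, or a reference as two-copy, only if it fits within that scatter. Exclude intermediate segments or treat them as continuous, and record gains separately.
5. Examine the genotypes. Two copies with homozygosity throughout indicate isodisomy, in which a duplicate of the normal homologue replaces the ring. Such a clone no longer has the deletion being screened. Inspect the remaining genome for changes such as trisomy 12 or 17.
6. Review metaphase counts alongside the array. Marker chromosomes suggest fragmentation, which can also occur without them. Where the two disagree, rely on the matched array for the culture's dosage.

Some rings last for dozens of passages, and the original breakpoints are usable once confirmed. The evidence comes from few donors and cannot predict which rings will change. These cautions do not extend to ordinary deletions on linear chromosomes.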